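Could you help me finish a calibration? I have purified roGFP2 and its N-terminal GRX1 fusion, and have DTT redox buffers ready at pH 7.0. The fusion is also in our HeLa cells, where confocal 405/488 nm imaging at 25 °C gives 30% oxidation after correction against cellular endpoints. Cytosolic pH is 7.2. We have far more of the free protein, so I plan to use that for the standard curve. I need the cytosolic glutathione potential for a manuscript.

An N-terminal glutaredoxin can make a roGFP's midpoint about 5–13 mV more negative, so your standard curve must come from the fusion. Catalysis leaves equilibria alone, but an attached domain can change the sensor itself. The evidence is limited and the mechanism unproven, so run the free protein alongside as a check.

1. Equilibrate both proteins for 2–3 hours in your degassed buffers, calculating potentials from DTT's standard value of −323 mV.
2. Measure fresh in vitro endpoints with H₂O₂ and DTT. From background-corrected ratios, calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is the oxidized/reduced intensity ratio at 488 nm.
3. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Expect about −290 mV for the fusion and −278 mV for free roGFP2. Do not discard a reproducible gap as an artifact.
4. Apply the fusion's fit to your cells, subtracting 59.16 × (pH − 7) mV.

A midpoint of −290 mV gives −290 − 10.9 − 11.8, or about −313 mV. The customary −280 mV would give −303 mV, which is too oxidizing. State your midpoint and pH in the manuscript.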